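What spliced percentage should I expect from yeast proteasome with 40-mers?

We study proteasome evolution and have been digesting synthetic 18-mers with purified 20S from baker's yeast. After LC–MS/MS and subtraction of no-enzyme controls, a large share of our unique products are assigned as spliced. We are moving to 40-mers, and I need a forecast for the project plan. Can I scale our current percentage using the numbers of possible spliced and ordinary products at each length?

That calculation predicts a rise, and you should expect a fall. A 40-mer has the same two ends as an 18-mer. Fragments holding an end are released by a single cut, are more abundant, and probably get spliced preferentially. As a working rule, half of end-containing products are spliced, but only about 13% of internal ones are. Extra length mostly gives you more ordinary cleavage products. Here is how to make the forecast.

1. Clean your lists, using an early time point such as two hours to limit re-entry. Keep subtracting controls, but remember that the enzyme can cut a faulty synthetic chain into something that looks spliced and never appears without enzyme. Hydrophobic substrates are a particular risk. Search undigested stocks for faulty precursors, especially deletions, and remove products with matching junctions. Confirm the products you care about using independently synthesized substrate.
2. Call a product terminal if it includes the substrate's first or last residue, checking both splice partners. Call the others internal, and flag any that map ambiguously.
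3. Work out the spliced fraction of terminal products, T, and of internal products, I. If w is the terminal fraction of all unique products, the overall share is wT + (1 − w)I.
4. Estimate w from a pilot 40-mer digest. Until you have your own values, T = 0.5, I = 0.13 and an assumed w of 0.1–0.3 give about 17–24%.
5. Plot w, T and I against length for each substrate. Only w should change much. If T or I drifts, use length-specific values. Get error bars by resampling whole substrates.
6. Use internal products when comparing splice-site preferences between species, since synthetic ends are arbitrary.

Trust the direction more than the numbers. Evidence beyond about 35 residues is thin, and yeast enzyme or your search pipeline may give other levels, which the pilot will reveal. None of these percentages measures molar yield.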